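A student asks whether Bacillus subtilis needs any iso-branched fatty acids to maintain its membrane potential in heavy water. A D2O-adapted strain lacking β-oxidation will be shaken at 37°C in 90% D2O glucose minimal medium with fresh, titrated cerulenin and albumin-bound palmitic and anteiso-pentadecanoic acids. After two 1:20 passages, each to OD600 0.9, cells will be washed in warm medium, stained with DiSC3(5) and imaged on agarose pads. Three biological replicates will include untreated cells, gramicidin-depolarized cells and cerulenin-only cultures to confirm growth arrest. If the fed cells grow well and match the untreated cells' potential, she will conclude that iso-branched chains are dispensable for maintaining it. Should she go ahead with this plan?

For this conclusion to hold, the fed cells must actually lack iso-branched chains. Inherited lipid is my first thought, but two 1:20 passages give roughly 400-fold dilution, leaving only a fraction of a percent of the original material. The β-oxidation defect also limits breakdown and recycling of the supplements. Neither route worries me much.

The potential measurement seems reasonable too. Albumin can bind DiSC3(5), but the cells are washed before staining. Heavy water could affect growth and dye behavior, but the strain is adapted, the untreated cells share the solvent, and gramicidin shows whether the signal responds to depolarization.

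What remains is whether cerulenin stops synthesis completely. Growth arrest and rescue can establish that a drug limits the fatty acid supply, but that logic only requires synthesis to fall below what growth demands. Her question requires it to be essentially absent. Bacillus subtilis makes iso-chain primers from its own leucine and valine pathways, so glucose minimal medium does not remove the source. A trickle of synthesis too small to sustain the cerulenin-only culture could still contribute iso chains when supplements provide most of the membrane. Fresh, titrated drug reduces this risk, although slow growth in heavy water gives it more time to decay, and albumin may lower its free concentration. Cells retaining a few percent of iso chains could pass every listed control while still depending on them.

I would go ahead with one addition: analyze fatty acid methyl esters by GC-MS from washed cells at the imaging harvest, resolving iso from anteiso isomers and allowing for deuterium in newly made chains. If iso chains are undetectable and potential is maintained, she can call them dispensable down to that detection limit. Otherwise, she has shown tolerance of their depletion. The replacement may well work, but I am fairly sure that growth controls alone leave a real risk of overstating it.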